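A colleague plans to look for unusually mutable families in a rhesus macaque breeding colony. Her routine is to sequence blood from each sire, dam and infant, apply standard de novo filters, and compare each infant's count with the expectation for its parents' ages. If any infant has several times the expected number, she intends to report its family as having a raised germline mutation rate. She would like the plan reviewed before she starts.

The plan assumes that each parent's blood shows the genotype that parent inherited. In human rare disease trios, regional allele loss in a parent's blood makes inherited variants look new, producing hundreds of false calls that survive standard filters. It explains roughly half of extreme outliers there. Macaques are untested, so she should run the check without assuming that share.

She should fit a negative binomial regression on both parental ages with an identity link. High outliers have studentized residuals reaching P < 0.05/N against a t distribution with N − 3 degrees of freedom, where N counts trios.

The key addition is to plot each outlier's calls along the chromosomes. Within a cluster, she should calculate each parent's ratio of heterozygous to homozygous genotypes and look for low-level alternate reads. A cluster where one parent has lost heterozygosity is probably inherited.

I recommend excluding those trios and any with poor reads, then refitting, since a distorted model can hide real outliers. She should report only families that stand out after the refit and pass both checks.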